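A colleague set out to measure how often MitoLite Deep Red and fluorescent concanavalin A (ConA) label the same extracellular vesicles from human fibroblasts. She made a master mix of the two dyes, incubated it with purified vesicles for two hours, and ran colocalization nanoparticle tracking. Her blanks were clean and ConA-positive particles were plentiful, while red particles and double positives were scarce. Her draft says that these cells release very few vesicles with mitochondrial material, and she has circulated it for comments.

The conclusion is premature because the master mix could have produced this picture. Co-incubation with ConA can suppress MitoLite detection almost completely, even though the reagents bind different things. The mechanism is unsettled, and clean blanks cannot reveal missing signal. She needs to repeat the work with MitoLite going in ahead of ConA and with single stains for reference.

Each dye should first be titrated alone to avoid saturation while keeping its blank free of particles. She should then mix 1 µL of MitoLite working solution into 10 µL of vesicles (about 1 × 10¹⁰/mL in PBS) and keep them at room temperature, protected from light. After a provisional hour, 1 µL of ConA goes in with no intervening wash. About two hours from the start, the sample is diluted to 1 mL in PBS and read in scatter and both fluorescence channels.

The same preparation should supply an unstained tube, one tube for each dye, and a repeat of her master mix, with volumes, dye levels and exposure times matched as nearly as practical. In every tube, the positive fraction is fluorescent concentration divided by scatter concentration. Each dual-stained fraction divided by its single-stained counterpart gives retention. Both channels need this calculation, as ConA readings can shift too.

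If red particles appear with MitoLite alone but not with the mix, her original finding was an artifact. If they are scarce even alone, interference does not explain their scarcity. Support for staggered addition is limited and recovery may be partial, so losses larger than replicate differences should prompt a longer MitoLite step or a lower ConA dose.

She should also compare scatter size and number with the unstained tube to catch aggregates, and confirm that 30 minutes in 0.5% NP-40 before dilution removes colocalization. ConA labeling may outlast detergent and cannot alone identify vesicles or an endoplasmic reticulum source. The revised draft should express double positives against each channel's total separately.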